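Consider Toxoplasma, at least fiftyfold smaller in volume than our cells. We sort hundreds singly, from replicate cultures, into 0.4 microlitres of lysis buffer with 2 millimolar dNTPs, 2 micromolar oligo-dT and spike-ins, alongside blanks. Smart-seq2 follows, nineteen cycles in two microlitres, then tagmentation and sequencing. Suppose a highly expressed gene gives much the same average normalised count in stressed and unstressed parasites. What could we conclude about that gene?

I first wonder whether such a small reaction could run out of reagent and flatten a real difference. The lysis drop holds 0.8 picomoles of oligo-dT, or about 500 billion molecules, against perhaps tens of thousands of parasite mRNAs at most. It also holds 0.8 nanomoles of dNTPs, enough for at least a few hundred nanograms of DNA. Even perfect doubling for nineteen cycles would turn ten thousand typical transcripts into only roughly ten nanograms, and real capture and amplification are less efficient. The parasite's tiny RNA content leaves ample headroom. A general plateau would also tend to affect all templates together, since they share primers. Saturation is therefore an unlikely explanation, and the spike-in dilution series provides a direct check.

Then I ask what else differs between the groups. Biases from transcript length and sequence should largely cancel, because I am comparing the same gene through the same chemistry. Stressed parasites might yield less RNA and suffer more dropout, but that mainly affects scarce transcripts, and this is an abundant one averaged over hundreds of cells.

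What need not cancel is total mRNA per parasite. If stress halved both the total and this transcript, library-normalised counts would stay level. That limits what the number means without making it wrong. Comparing the gene with the spike-ins would give an approximate per-parasite measure, assuming similar lysis in both groups.

I would conclude that the gene's average relative transcript abundance is about the same with and without stress, within the precision of the replicate cultures. It is not appreciably induced or repressed relative to the rest of the transcriptome. I would claim unchanged copies per parasite only if the spike-in comparison agreed, and would inspect the single-cell distributions before saying that every parasite behaves alike.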